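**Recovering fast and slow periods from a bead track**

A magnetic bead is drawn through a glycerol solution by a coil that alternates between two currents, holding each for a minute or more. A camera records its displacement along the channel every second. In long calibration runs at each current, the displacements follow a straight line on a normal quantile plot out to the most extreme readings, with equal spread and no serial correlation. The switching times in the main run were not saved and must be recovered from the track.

An ordinary two-state hidden Markov model with Gaussian emissions is appropriate. Such models fragment tracks when occasional frames lie far outside either state's distribution, as happens when crawling animals jerk. A single frame can then force a switch, and Student's t emissions with a fixed switching penalty are needed. The calibration shows that this bead's displacements are normal even in the tails, so the Gaussian likelihood weighs each frame correctly.

Model the signed displacement x in state k with density exp[−(x−μₖ)²/(2σ²)]/(σ√(2π)). Initialize both means and the common standard deviation from the calibration, and start the switching probabilities near 1/60 per frame. No transformation is required.

Run forward-backward to obtain each frame's state probabilities. Update the means and variance as posterior-weighted moments, and update each transition probability as the expected number of switches divided by the expected number of frames in the starting state. Repeat until the likelihood stops rising.

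Finally, use the Viterbi algorithm to obtain the most probable sequence and read off the switching times. The posterior probabilities around each boundary show how precisely it is located.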